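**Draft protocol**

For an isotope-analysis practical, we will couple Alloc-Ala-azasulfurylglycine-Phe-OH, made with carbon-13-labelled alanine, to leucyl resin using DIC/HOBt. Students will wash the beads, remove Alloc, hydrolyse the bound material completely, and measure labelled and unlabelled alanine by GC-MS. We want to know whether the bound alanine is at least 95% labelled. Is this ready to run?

**Comments**

Uncoupled chains might seem likely to dilute the label, but they contain no alanine. A subtler issue is that activating a delicate molecule can generate products besides the one drawn. With its sulfonyl-bound hydrazide NH free, this fragment may attach mainly its first residue, probably through deprotonation. A synthesis needing intact peptide would call for temporary Fmoc on that nitrogen.

Here, however, the first residue is the one being measured. Shortened and complete chains receive alanine from the same stock, and hydrolysis frees it from both. Deletion cannot change the answer, so proceed as drafted.

1. Couple with acid, DIC and HOBt (1.25 equivalents each) for 18 hours.
2. Wash, remove Alloc, and hydrolyse.
3. Report labelled alanine as a fraction of total alanine.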